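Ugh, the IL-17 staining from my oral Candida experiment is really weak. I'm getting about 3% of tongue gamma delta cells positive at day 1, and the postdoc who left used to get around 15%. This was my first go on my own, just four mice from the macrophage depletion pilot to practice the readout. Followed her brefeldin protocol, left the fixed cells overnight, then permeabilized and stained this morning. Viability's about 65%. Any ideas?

Did these mice get anti-CSF1R? If so, 3% could be real. In infected tongue, a short course can largely spare macrophages but remove Langerin+ dendritic cells, whose IL-1β, IL-6 and IL-23 help drive early IL-17. Depletion may vary with regimen, so compare IL-17 with any infected, undepleted controls, and stain tongue epithelial sheets from both groups for Langerin. If your mice were untreated, or controls are also low, check these in order:

1. Brefeldin exposure may have differed, and IL-17 that escapes before fixation can't be stained. Ask her whether it went into the mouse, digest or culture, and whether her 15% involved restimulation. Typical culture conditions are 5 to 10 µg/mL for four hours, with 50 ng/mL PMA and 500 ng/mL ionomycin if restimulating.
2. Overnight storage in fixative can weaken staining, whereas buffer is usually fine. Fix for 20 minutes, wash and refrigerate, then keep permeabilization buffer in both the antibody mix and washes.
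3. The digest may have stressed the cells. Your 65% viability is workable, but aim for about 45 minutes of digestion and process promptly.
4. The infection may have been light. Check weight loss and any inoculum or tongue CFU counts.

For now, make sure you're gating CD3+ TCR gamma delta+ cells tightly, as debris dilutes the percentage. Then repeat with two infected, undepleted mice, splitting cells between same-day and overnight staining. Include PMA/ionomycin-stimulated cervical node cells: if their gamma delta cells stain brightly, your staining works and any remaining problem lies upstream.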